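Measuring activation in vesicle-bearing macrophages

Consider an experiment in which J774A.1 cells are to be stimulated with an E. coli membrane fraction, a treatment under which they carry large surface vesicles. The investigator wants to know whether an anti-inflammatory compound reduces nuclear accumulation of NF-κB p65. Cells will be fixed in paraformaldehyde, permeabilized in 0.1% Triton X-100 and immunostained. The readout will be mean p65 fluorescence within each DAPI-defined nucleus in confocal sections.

Fixation does not firmly secure large vesicles to these macrophages. A mixture of only 0.01% SDS and 0.004% Triton X-100 removes them, and even milder immunostaining loses many. When attached vesicles are the objects being counted or examined, one therefore permeabilizes with trace detergent, washes gently and regards the counts as minimum values.

In this experiment, the measurement is confined to the nucleus. Surface vesicles contribute to neither the nuclear outline nor the signal within it, and any that leave the fixed cell take no part of the readout with them. The preparation needs only to preserve the nuclei and let antibody reach them, which routine Triton treatment does well.

The standard procedure is thus the right one. Fix, permeabilize, block and stain as usual, and image all groups with the same settings. Outline nuclei in the DAPI channel, measure background-subtracted p65 intensity within each outline, and average the values for each culture. Then compare compound-treated cultures with vehicle-treated cultures across independent experiments.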